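How much of a signal is left after a harsh treatment? Consider basement membranes, the protein sheets beneath tissues, which are dissolved with collagenase for mass spectrometry. Their collagen IV ought to fade from the results. It remains a leading component, probably because its end domains resist the enzyme and are readily detected.

Or consider the exon junction complex, a group of proteins deposited on spliced RNA. The detergent Empigen strips off loose partners, but this complex is locked around the RNA, so even an indirectly attached subunit still pulls the RNA down. In both cases, measurement needs only one durable part.

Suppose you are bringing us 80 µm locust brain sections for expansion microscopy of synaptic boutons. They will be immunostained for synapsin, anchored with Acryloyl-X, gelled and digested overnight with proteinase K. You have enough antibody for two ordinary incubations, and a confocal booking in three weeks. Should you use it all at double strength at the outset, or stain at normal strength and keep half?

Spending everything at the outset assumes that the protease leaves nothing to detect, just as one might wrongly assume of the collagenase or the detergent. Yet small pieces held in the gel may still bind antibody. Overlook them and you risk dim images and missed boutons, since 3.3-fold expansion dilutes the remaining dye about 36-fold.

We advise keeping half. Repeating both antibody incubations after digestion can substantially brighten honeybee sections, although the reason is unsettled and locust needs its own check. Wash the digested gels in PBS, repeat the primary at its original concentration and duration, wash, and apply secondary at 1:250 for two days at 4 °C. Expand afterwards, allowing at least four extra days. On your first brain, include a once-stained gel and one never given primary, and keep the second round if it adds specific signal.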